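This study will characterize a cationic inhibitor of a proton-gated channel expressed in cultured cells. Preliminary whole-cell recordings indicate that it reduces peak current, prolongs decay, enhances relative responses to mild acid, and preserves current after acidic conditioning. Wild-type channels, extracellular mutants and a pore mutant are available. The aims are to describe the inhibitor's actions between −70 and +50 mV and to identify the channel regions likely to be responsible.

Each effect will be tested for voltage dependence separately. A single gating parameter would be unsafe, because amiloride on ASIC3 loses most of its steady-state desensitization shift at positive voltage while retaining its other gating effects.

The primary outcome will be the midpoint shift at −70 mV minus that at +50 mV, with a confidence interval. Each shift is the concurrent control pH50 minus the drug pH50, obtained by fitting 1/[1 + 10^(n(pH50 − pH))] with n unconstrained. Calcium and internal solutions will be matched, conditioning will be checked for equilibration, and points near the midpoint will be at most 0.1 units apart.

Secondary outcomes at both voltages will be fractional block, the decay time constant, and the ratio of weak-acid to strong-acid current.

Mutants will first be assessed without inhibitor. Loss of an effect alongside a displaced baseline will be classed as inconclusive about binding, since gating itself may be disrupted.

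A shift reduced by both depolarization and a normally gating pore mutant will be reported as supporting a pore contribution, without excluding other sites. Intermediate voltages will require their own measurements.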